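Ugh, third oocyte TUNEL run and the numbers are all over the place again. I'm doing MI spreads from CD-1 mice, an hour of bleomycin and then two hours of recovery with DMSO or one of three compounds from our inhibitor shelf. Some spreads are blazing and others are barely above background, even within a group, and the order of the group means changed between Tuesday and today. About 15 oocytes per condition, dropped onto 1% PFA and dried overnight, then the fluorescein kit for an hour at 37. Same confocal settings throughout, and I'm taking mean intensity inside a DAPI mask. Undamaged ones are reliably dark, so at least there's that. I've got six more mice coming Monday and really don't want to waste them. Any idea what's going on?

My best bet is the spreads themselves. Mean intensity depends on how far the chromatin flattens, and clumps or leftover cytoplasm can keep TdT out. Undamaged oocytes would look dark either way.

Before Monday, plot your existing TUNEL values against DAPI area, marked by slide, then try background-subtracted integrated TUNEL over integrated DAPI from sum projections. If the scatter shrinks, it was largely geometry. If clumped spreads stay dim, suspect access. Remove zonas completely, use fresh 1% PFA at pH 9.2 with 0.15% Triton and 3 mM DTT, and dry slowly in a humid box.

Next is uneven labelling, which shows up as slide or edge effects. Use one fresh mix under Parafilm, and DNase-treat spare spreads, which should be uniformly bright. If they are, suspect the bleomycin, whose uptake and activity vary. Use a fresh aliquot, damage everyone together at matched time after GVBD, and wash well before splitting.

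On Monday I'd use two mice for just undamaged, time zero, DMSO recovery and DNase groups, holding the rest until those are tight. Then pool and randomise, aiming for 25 to 30 per group over three runs, since shuffling means may simply mean the compounds do little. If it stays noisy, switch to neutral comets. If any compound disrupts the spindle, check bivalent shape after recovery and confirm a low signal by comet, since damaged bivalents can become disorganised without microtubules and label poorly despite remaining breaks.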